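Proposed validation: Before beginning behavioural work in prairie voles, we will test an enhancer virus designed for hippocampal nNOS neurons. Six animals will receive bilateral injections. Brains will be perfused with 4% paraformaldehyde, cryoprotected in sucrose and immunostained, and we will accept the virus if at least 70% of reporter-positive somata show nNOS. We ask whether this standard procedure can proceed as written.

Reviewer's comment: The pass mark assumes that a chemically modified protein remains recognisable. Modifications can obstruct a probe's binding site, so that the reading falls while the amount stays the same. Sugars on the blood protein ApoE weaken its detection by one antibody, possibly in this way, and can mimic a drop in secretion.

The modification in this proposal is crosslinking. In mouse hippocampus, 4% paraformaldehyde can leave about half of the otherwise detectable somata unstained, probably through masking. I cannot say how voles will behave, but a comparable loss would make even a perfect virus fail.

Please add a fixation pilot first. It should test a lower concentration, since merely shortening exposure to 4% cannot be relied on. Immerse fresh blocks in 1% paraformaldehyde in 0.1 M phosphate buffer, pH 7.4, for one, two or four hours at 4°C, and stain them together with routinely fixed tissue. If overlap improves, adopt the shortest time that preserves structure and reporter. Pyramidal cells may become positive and should not serve as negative controls. Before rejecting the virus, also inspect labelled processes, because cells that stain only there will be missing from the somatic percentage.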